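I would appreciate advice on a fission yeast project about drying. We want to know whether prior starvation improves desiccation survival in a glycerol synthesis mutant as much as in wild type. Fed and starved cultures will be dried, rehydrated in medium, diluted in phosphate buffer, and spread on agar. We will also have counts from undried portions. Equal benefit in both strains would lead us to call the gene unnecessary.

Most people would normalize to the undried portions and add replicates. Neither guarantees the right answer. If dried cells tolerate the buffer half as well as undried cells, for example, every replicate will report half the true survival. If starvation alters that mismatch, its apparent benefit will be wrong too.

PBS does reduce viability in lactate-grown *Candida albicans* tps1Δ. That is a single mutant in another yeast, so you need to check yours directly.

Prepare fed and starved samples of each strain, both dried and undried. After rehydration, put equal portions into your buffer and into fresh growth medium for 20 minutes, then plate. Calculate buffer counts as a fraction of medium counts. Growth in medium can lower this fraction, so compare the mutant's value with the wild type's in each condition.

Stay with the buffer if recovery is close to that in medium and the mutant is no worse throughout. Failing that, put 1 M sorbitol through the same comparison, and do the drying experiment with a diluent that passes before dismissing the gene.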